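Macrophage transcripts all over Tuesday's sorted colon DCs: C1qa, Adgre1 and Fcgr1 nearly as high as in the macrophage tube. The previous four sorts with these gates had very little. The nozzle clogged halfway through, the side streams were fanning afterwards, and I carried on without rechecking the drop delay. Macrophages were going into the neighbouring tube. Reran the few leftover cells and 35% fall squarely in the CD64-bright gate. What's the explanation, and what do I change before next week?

Macrophages almost certainly got into the DC tube after the clog, through fanning side streams and possibly a shifted drop delay. The 35% CD64-bright cells fall outside your sort gate, which points to missorting and is enough to explain the transcripts. Keep your gates, and exclude Tuesday's DC sample.

For next week:

- Filter through 35 to 40 µm mesh just before loading, add DNase to limit clumping and use a 100 µm nozzle.
- After any clog, stop, remove the collection tubes, clean the nozzle and dry the plates with the voltage off. Recheck the breakoff, drop delay and side streams, then resume into fresh tubes.
- Collect DCs and macrophages on opposite sides of the waste stream.
- Check purity before lysis, aiming for at least 95%.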